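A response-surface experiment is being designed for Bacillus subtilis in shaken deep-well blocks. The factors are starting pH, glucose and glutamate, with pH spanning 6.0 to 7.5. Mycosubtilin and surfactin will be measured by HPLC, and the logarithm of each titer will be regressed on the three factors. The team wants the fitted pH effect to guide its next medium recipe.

Choosing MES for low pH and MOPS for high pH is customary, but confounds buffer with pH. If MES multiplies titer by s, the observed low-versus-high log contrast equals the true contrast plus log s. At 100 mM, s can be roughly 1/6 for mycosubtilin, enough to reverse the conclusion. Using 100 mM MOPS throughout removes that term for slightly more drift. Evidence is sparse, so estimate s separately at matched pH. Titers also depend on time, as surfactin can surge late and mycosubtilin recede, so sample every 12 hours for at least 72.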